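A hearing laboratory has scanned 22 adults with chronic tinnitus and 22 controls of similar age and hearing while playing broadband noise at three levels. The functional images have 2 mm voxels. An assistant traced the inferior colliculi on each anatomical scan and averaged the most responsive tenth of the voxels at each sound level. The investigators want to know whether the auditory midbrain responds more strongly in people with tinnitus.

Each amplitude in such a dataset arises from two decisions: an outline determines which voxels are eligible, and a ranking determines which are averaged. A template colliculus contains roughly 30 voxels at this resolution, so its top tenth is about three. A slightly wider tracing can replace all three, perhaps with vessels or neighboring tissue, while a template can miss a misregistered peak.

These effects need not cancel between groups. A tinnitus-related increase obtained with tracings can vanish when the same scans are analyzed with a template and a fixed voxel set. The outline appears to matter most and can affect patients more than controls, so vary it separately.

1. Declare the primary analysis. Prepare an atlas template mask and individual tracings made blind to group.
2. In each mask, select the top 10% of voxels by each condition's t-statistic, and again by one omnibus F-test of all conditions against baseline. Use the fixed F-selected set for comparing sound levels or estimating connectivity, so that the voxels stay the same.
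3. Add a whole-mask average to guard against selection bias.
4. For every combination, calculate percent signal change as 100 × mean condition coefficient / mean baseline signal in those voxels.
5. With participants and model unchanged, report group means and their difference with its confidence interval, altering one choice at a time.
6. Subtract each person's template amplitude from their traced amplitude and compare these differences between groups. Losing significance does not itself establish this group-by-method interaction.
7. If methods disagree, compare mask volume, registration quality and temporal signal-to-noise between groups, and check that selected voxels lie inside the nucleus.

Claim a difference firmly only when its direction and approximate size survive both outlines. Otherwise call it method-dependent, or provisional if only one was tried. Evidence for this sensitivity is limited and does not show which outline is more accurate. Even a stable increase may reflect reduced sound tolerance.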